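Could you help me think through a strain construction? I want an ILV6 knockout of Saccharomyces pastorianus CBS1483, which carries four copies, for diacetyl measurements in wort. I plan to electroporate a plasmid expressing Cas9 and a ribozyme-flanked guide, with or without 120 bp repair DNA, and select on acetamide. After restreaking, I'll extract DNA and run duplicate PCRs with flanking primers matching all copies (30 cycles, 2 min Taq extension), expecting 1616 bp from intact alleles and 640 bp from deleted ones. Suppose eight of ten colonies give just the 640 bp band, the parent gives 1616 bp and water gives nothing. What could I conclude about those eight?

The detail that stands out is that a surviving intact allele would have to compete with a shorter product in the same tube. PCR favours short amplicons, so could one intact copy hide behind three deleted ones?

That would take a strong bias. One copy in four is a quarter of the starting template, and the 1616 bp product binds about 2.5 times as much stain per molecule, so with equal amplification the two bands would be similarly bright. Your primers match every copy, two minutes is enough for Taq to cover 1.6 kb, and the parent shows that the long product amplifies. Even a tenfold disadvantage should leave a faint band. The biology also works against partial deletions, because Cas9 keeps cutting any intact target, and alleles already deleted provide repair templates. A copy that escaped through a small indel would still run near 1616 bp.

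You can therefore conclude that those eight are, with good confidence, complete ILV6 knockouts, with the intended deletion of 976 bp and no intact copy remaining. Restreaking makes mixed colonies unlikely, and the blank water control argues against contaminating product. That is roughly 80% editing among the colonies tested, although ten is a small sample. Grow two or three independent clones without selection to lose the plasmid, then take them into wort alongside the parent for your diacetyl measurements.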